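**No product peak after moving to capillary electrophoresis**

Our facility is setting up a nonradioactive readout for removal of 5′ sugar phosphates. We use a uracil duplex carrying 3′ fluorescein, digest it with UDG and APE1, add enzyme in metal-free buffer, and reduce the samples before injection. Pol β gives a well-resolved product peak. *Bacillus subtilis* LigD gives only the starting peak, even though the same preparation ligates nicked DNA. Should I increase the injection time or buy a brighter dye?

**Best answer**

Your Pol β peak shows that detection works, so change the reaction first. The digestion leaves a single empty position next to the deoxyribose phosphate (dRP). Pol β tolerates this, but your LigD releases dRP detectably only after the position is occupied. Withholding metal and nucleotide prevents that on any instrument. Run these two routes side by side.

**Let LigD insert the nucleotide.** Supply your present DNA with roughly 0.6 mM MnCl₂, keeping excess EDTA out. Compare 10 µM templated dNTP, 10 µM templated NTP and no nucleotide. Expect the ribonucleotide to favour sealing. Skip free ddNTP, which is incorporated poorly.

**Build the nucleotide in.** Order adjacent strands that leave no template base unpaired, with one additional unpaired, 5′-phosphorylated deoxyuridine on the 3′-labelled downstream strand. UDG by itself generates the dangling dRP. Assay without nucleotides, plus and minus manganese. A dideoxy end on the upstream oligo will prevent sealing while allowing release.

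Start at 60 nM LigD, 30°C and 30 minutes, then titrate, since those settings suit 0.5–1 nM radiolabelled DNA. Stabilise with 100 mM freshly dissolved NaBH₄ on ice, desalt and inject. Verify your initial peak assignments by 20% urea-PAGE.

Integrate every product, because enzyme purified in its adenylated form can carry the reaction further without ATP:

Release = (5′-phosphate + adenylated + ligated areas)/(those areas + dRP area).

Matched no-enzyme traces let you correct for spontaneous decay and undigested strand, which overlaps the ligated peak.

Finally, confirm that the sealed species is alkali-resistant before reduction, ruling out joining onto dRP. On an SDS gel, check that a borohydride-trapped adduct from the filled substrate shifts after affinity-tag removal. Avoid ligase-dead LigD as a blank, since it can still release dRP.

The filling requirement comes from endpoint gels and its structural basis is inferred, so keep the no-nucleotide trace as your own check.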